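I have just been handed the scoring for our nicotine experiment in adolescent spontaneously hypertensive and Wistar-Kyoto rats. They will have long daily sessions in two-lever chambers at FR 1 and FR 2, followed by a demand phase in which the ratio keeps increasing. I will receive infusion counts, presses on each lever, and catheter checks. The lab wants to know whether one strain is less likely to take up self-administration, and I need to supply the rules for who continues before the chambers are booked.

I should send rats with substantial intake into the demand phase even if they show no lever preference at FR 2, and credit them with acquisition if they discriminate there. Pressing both levers may deliver enough nicotine while it is cheap. Cutting every failure early would then undercount the slower strain and leave me with demand curves from early discriminators only.

I will fix these rules for both strains in advance.

1. I need concurrent saline rats of each strain, with identical cues and schedules. Long sessions generate infusions even without drug, so I cannot trust a borrowed cutoff.
2. From session three, I will score rolling three-session windows. Active presses must average at least double inactive presses. Mean infusions must exceed the upper 95% confidence limit of the matching saline mean, which is mean + t × SD/√n, for n controls and n − 1 degrees of freedom.
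3. After FR 2, I will check patency and exclude catheter failures. Rats meeting both criteria advance, and so do rats meeting intake alone.
4. The latter become late acquirers if they reach 2:1 over three consecutive escalation sessions, my chosen window. Their demand data count. I will not retest intake, which falls as price rises.
5. Rats with low training intake, and those that never discriminate, are non-acquirers.
6. I will report acquisition after FR 1, after FR 2, and including late acquirers.

As checks, I will tabulate which criterion each rat missed, fit demand with and without late acquirers, and compare intake in all rats and in acquirers alone. Scoring the saline rats on both criteria will indicate false positives.

The evidence is thin, and later discrimination could also reflect practice, exposure, or age. A vanished gap would not establish equivalence or equal intake. If the lab asks about speed, I will use the early classification.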